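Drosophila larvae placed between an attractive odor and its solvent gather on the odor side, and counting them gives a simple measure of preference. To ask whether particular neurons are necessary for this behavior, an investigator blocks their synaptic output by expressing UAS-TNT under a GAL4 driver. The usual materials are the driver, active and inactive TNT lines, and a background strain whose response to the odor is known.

The customary design compares active with inactive TNT under the same driver, but it overlooks the possibility that the active strain is less attracted by itself. Such a deficit can survive backcrossing and appear at a dose that gives maximal wild-type attraction, inflating a real effect or creating a false one. Its cause is unproven, and the evidence covers only one odorant and assay, so its size must be measured in each set of stocks.

Begin by crossing both TNT lines to the background strain. Test these driverless larvae and the driver with inactive TNT across a concentration series. Adopt the lowest dose at which all three show strong, similar attraction, before examining any silenced animals.

Next, assay the four genotypes together on about 20 plates of 50 larvae each. Score each plate as (O − S)/(O + S), using the odor and solvent counts, and fit a two-way ANOVA for driver presence and TNT form. Necessity is supported only when silenced larvae fall below both driven inactive TNT and driverless active TNT in post-hoc tests, and only for the dose tested.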